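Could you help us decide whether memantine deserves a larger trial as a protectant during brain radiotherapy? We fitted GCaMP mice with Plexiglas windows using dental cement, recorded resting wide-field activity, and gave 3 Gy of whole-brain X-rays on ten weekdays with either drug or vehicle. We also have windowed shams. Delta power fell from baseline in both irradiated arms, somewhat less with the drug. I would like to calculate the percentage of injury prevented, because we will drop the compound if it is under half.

Please do not drop it on these recordings. Your windows were in the beam, and such a course can degrade their optical quality. Added background and blur lower the measured signal, so your denominator may combine brain injury with window damage. Even a drug that protected neurons completely could then look mediocre. Baselines and shams cannot supply a correction, because both were recorded through unexposed windows.

I would repeat the experiment with surgery after treatment.

1. Randomize age-matched mice to four arms, crossing radiation or sham anesthesia with drug or vehicle. Omit pretreatment imaging and use the unirradiated arms as references.
2. Complete all ten fractions before any window goes on. The final fraction marks day 0.
3. Implant every arm at roughly days 7 to 14, provided scalps and weights allow. This timing is only a practical suggestion.
4. Allow recovery and a week of habituation to head fixation, then image all arms around days 28, 56 and 84.
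5. Track raw fluorescence, reflectance and vessel sharpness with unchanged settings. Correct for hemoglobin absorption and inspect the whole spectrum. An even drop points toward optics, while a selective drop above the noise floor favors biology.
6. Calculate mean power at 0.5 to 4 Hz for each arm and visit. Let V be sham minus irradiated power with vehicle, and D the same difference with drug. Protection is 100 × (1 − D/V) percent. Bootstrap over mice for an interval, and use the ratio only if V is clearly above zero.

Your existing animals can still help if you record them electrophysiologically, since much of their deficit may be real. The window effect is poorly documented and its size is unknown. Look for deterioration in your saved vessel images, but do not try to subtract an assumed amount.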